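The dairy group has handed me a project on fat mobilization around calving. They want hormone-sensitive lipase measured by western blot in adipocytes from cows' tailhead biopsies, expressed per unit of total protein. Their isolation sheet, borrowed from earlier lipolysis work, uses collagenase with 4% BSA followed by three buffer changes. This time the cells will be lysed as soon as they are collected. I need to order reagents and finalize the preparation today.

I'll make every isolation solution without BSA, starting with the collagenase mix. Their recipe contains 40 µg of albumin per microliter, and I can't count on buffer changes to remove it. Cow adipocytes offer little protein of their own, so the residue would swell the total and make lipase abundance read too low.

These cells only have to last until lysis. Still, there is scant evidence on recovery without BSA, so I'll run two portions of our first biopsy, one by each recipe, and check that I collect comparable amounts of cells.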